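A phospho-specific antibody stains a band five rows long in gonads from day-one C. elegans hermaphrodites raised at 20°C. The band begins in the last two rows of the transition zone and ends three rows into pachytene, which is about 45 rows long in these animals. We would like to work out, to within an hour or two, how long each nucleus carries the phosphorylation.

A nucleus moving at v rows per hour spends 1/v hours in each row, so total time is Σ(rows ÷ local v). Within pachytene's last 20 rows, v falls to about 0.8 and then 0.57, making transit roughly 1.5 times what one row per hour predicts.

This band ends some 42 rows before pachytene does, so the sum contains no slow term. With v near 1.2, it gives 5 ÷ 1.2, or just over four hours. The ordinary rule agrees within the precision wanted, so use it and report roughly five hours.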